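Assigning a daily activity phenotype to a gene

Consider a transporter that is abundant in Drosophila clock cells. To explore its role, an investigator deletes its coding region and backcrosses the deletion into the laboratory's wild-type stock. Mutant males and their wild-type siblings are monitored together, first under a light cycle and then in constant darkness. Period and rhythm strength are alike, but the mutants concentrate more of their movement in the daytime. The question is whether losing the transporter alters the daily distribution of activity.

Day/night activity can shift merely because clock cells are made to produce an extra protein. Overexpression with tim-Gal4 therefore requires comparison with unrelated proteins under the same driver, even when free-running rhythms are normal. A deletion involves no driven protein, so wild-type siblings are the appropriate controls here.

Proceed with the ordinary comparison. From each fly's mean day and night activity, calculate (D − N)/(D + N), and test mutants against siblings separately for each lighting condition. A reproducible difference supports a role for the transporter in distributing daily activity.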